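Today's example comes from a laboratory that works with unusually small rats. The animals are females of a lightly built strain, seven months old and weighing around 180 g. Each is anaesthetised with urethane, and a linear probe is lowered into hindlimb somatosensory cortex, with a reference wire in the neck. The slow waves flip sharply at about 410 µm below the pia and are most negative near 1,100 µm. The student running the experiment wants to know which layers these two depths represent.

A hasty answer would treat these small rats like pups and move the reversal down to layer IV or V, mislabelling perfectly ordinary recordings.

When does that deeper reading apply? At postnatal days 14–16, the layers are already close to their adult thickness, but the synaptic currents of the middle layers are immature. A layer VI generator dominates, so delta waves reverse gradually at about 750–900 µm and are most negative in layer VI. Adult landmarks fail at that age, and scaling them down makes them worse.

Now look at the age of our animals. At seven months they are adults, whatever they weigh. Their strong middle-layer sinks have developed, and the sharp, shallow flip is just what those sinks should produce.

So we proceed in the usual way. Measure depth from the pia, calculate mean squared voltage at 0.5–3 Hz for each contact, and check that simultaneous waves have opposite signs across the trough. Assign the 410 µm reversal to layers II–III and the largest negativity to layer V, then confirm with the marked track.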